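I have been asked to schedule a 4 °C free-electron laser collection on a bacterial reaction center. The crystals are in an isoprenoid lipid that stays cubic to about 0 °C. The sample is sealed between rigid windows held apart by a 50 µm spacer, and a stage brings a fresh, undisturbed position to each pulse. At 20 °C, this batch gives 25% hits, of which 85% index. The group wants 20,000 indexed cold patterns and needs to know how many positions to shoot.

My first question is whether cooling changes how much sample each pulse crosses. It can when cubic phase is extruded as a free stream. The cold material may stiffen, come out wider and build into lumps where warm material would break away. Hits can then roughly double, with overlaps lowering the share that indexes, and I would need beam-on video before trusting a forecast.

Here, however, the spacer sets the thickness. Nothing flows, and nothing can accumulate at the interaction point. With the same batch and loading, the crystals per shot should be the same at both temperatures. I can use the ordinary calculation.

1. I multiply the hit fraction by the indexed fraction of hits. That gives 0.25 × 0.85, or about 0.21 indexed frames per position.

2. I divide 20,000 by that yield and get about 94,000 positions. I will request 110,000 to allow for alignment and poorly filled edges.

3. I divide that total by the usable positions per holder to get the number of holders. For beamtime, I divide it by the scan rate and add time for exchanges and temperature equilibration.

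4. I load all holders from the same well-mixed batch with the same spacer, so that the warm figures remain representative.

5. I check the first cold scan as I would any new run. I want to see similar hit and indexing rates, a consistent unit cell and no sharp rings from ice or solid lipid. If indexing drops, I will examine hit-finding settings, detector geometry and crystal condition.

6. I merge the data normally, using equal pattern counts when comparing cold quality with warm.

I will tell the group to prepare for 110,000 positions, with no yield adjustment for temperature.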